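Measuring carbon monoxide in a mouse organ is supposed to tell you whether a drug has delivered it. But a dose can work while the reading stays put, probably because the organ's own, much larger supply hides the increment. In general, a total is a poor detector of anything that happens to a small share of it.

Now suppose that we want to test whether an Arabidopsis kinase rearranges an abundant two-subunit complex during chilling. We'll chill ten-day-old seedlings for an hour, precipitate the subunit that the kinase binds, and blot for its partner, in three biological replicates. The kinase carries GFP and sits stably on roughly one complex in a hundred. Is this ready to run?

Think about what lands on those beads. The occupied complex is our dose of gas, and the other ninety-nine are the organ's own supply. Break half of the occupied ones and, unless broken complexes accumulate, you lose half a percent of your band. You would acquit the kinase without having tested it. We don't know that this plant enzyme remodels anything, but we need an experiment that could tell us.

So change the bait. Pull down the kinase through its GFP, and measure the ratio of the two subunits that come along. Use milligrams of protein, and first check that recovery exceeds a GFP-only control. Then compare chilled and warm seedlings. If the partner is being displaced, partner per substrate should fall while substrate per kinase holds steady.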